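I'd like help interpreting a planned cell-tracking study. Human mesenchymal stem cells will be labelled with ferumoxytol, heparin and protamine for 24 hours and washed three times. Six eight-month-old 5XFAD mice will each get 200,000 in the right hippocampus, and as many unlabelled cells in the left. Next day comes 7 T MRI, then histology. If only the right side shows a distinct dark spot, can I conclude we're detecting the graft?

Ferumoxytol, carried into cells by heparin and protamine, distorts the local magnetic field and darkens T2*-weighted images. Washing removes most free iron, while your left hippocampus controls for needle injury, cell mass and plaque-associated iron.

Host microglia or macrophages could acquire label from dying cells, but to account for the spot they would have to clear most of a 200,000-cell deposit overnight. That takes days to weeks, and any early uptake would occur at the graft anyway.

So yes, a distinct spot on the right alone means you are detecting the labelled graft. Histology should show Prussian blue staining among human-marker-positive cells at that position.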